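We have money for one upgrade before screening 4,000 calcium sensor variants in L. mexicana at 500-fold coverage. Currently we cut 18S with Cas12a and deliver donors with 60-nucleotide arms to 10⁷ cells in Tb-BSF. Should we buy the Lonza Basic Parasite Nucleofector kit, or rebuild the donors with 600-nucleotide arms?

Both purchases aim to improve a process with several stages. Effort spent on a stage that has stopped limiting the yield buys little, so ask which change still helps under your conditions.

Once the site is cut, those two arm lengths perform similarly. After recloning, you would still get about 6,000 transfectants per cuvette against a need for two million, and good sensors could go untested.

The kit does add to cutting. For unknown reasons it outperforms Tb-BSF about 20-fold with the same instrument and program, reaching one transfectant per 70–100 cells. Buy it, and raise your load to 10⁸ cells, with 10 µg each of donor and crRNA template in 120 µL. Use its own cuvettes on Nucleofector 2b program X-001. Two should suffice, but get four so that you can verify the rate by limiting dilution and cover any shortfall.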